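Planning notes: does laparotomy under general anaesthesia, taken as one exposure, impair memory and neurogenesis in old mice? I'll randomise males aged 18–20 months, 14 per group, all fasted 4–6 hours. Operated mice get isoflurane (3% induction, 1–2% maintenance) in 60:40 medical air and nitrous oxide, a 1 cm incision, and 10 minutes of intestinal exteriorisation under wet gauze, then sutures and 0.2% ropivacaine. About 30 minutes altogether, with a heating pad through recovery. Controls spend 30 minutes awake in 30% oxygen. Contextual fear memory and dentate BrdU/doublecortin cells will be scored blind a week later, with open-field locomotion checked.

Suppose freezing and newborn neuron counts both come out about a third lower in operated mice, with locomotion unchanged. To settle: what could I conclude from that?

I couldn't attribute the deficits to laparotomy under anaesthesia, because the operated mice would also have been hypoxic. Medical air is 21% oxygen, so mixing it 60:40 with nitrous oxide leaves about 12.6%, while controls breathe 30%.

That is roughly the oxygen available at 4,000 metres, given for half an hour to old mice whose breathing and response to hypoxia are already depressed by isoflurane. Substantial desaturation is likely, and the hippocampus is particularly vulnerable. This could plausibly reduce both contextual memory and newborn neuron counts, or amplify the effect of surgery. Treating surgery and anaesthesia as one exposure doesn't cover it, since a hypoxic gas mixture is no part of proper anaesthesia. Unchanged locomotion argues against a motor explanation for the freezing, but cannot separate these causes.

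Before starting, I'll replace the air with oxygen and set the blend to give both groups the same oxygen fraction, at least 30%. I'll confirm it with an oxygen analyser and monitor saturation during surgery. The same result would then support the intended conclusion.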